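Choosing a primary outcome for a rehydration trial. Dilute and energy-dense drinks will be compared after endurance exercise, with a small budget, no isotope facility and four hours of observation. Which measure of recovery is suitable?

Use net fluid balance at four hours, calculated from sweat loss, water consumed, cumulative urine and stool water, and cross-checked against nude body mass. It needs only good scales and collection containers, and reporting the urine-only figure alongside keeps it comparable with most rehydration studies.

Its main weakness is that fluid still in the gut counts as retained. This favours energy-dense drinks, which empty more slowly, so describe the result as fluid retention and support it with a blood measure if you can.

I would run it as follows.

1. Use a randomised crossover with visits a week apart, standardising the previous day's diet, the time of day and breakfast.
2. Exercise participants to about 2% body mass loss, weighing them towel-dried and after voiding, on scales reading to 20 to 50 g.
3. Replace 150% of the loss in four equal portions over the first hour, and allow nothing else. Match water content, because solids take up appreciable volume in a dense drink. Match sodium too, unless you are comparing finished products.
4. Collect and weigh all urine hourly. The time course helps show whether the dense drink reduces urine output or merely delays it.
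5. Weigh participants before and after any bowel movement, bladder emptied first. Dense drinks, especially milk-based ones, can be malabsorbed after exercise, and the extra stool water may cancel a urine saving. Count stool as 75 to 90% water, and call the ranking unresolved if it changes across that range.
6. Record bloating and fullness each hour as a rough indication of slow emptying and tolerability, and ask next day about diarrhoea.
7. Power the study on the paired difference. Detecting 200 ml with a standard deviation of differences of 250 ml takes about 15 completers at 80% power and a two-sided 5% level.

The best inexpensive secondary outcome is plasma volume change from haemoglobin and haematocrit, using the Dill and Costill method after 15 to 20 minutes seated. It is noisy, so make it primary only if circulatory recovery is the real question. Percentage of drink retained, again subtracting stool water, is a good alternative when intake varies between people, while a performance test is better if the claim concerns readiness to compete again. Avoid urine osmolality and bioimpedance as primary outcomes, since both mislead after a large drink.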